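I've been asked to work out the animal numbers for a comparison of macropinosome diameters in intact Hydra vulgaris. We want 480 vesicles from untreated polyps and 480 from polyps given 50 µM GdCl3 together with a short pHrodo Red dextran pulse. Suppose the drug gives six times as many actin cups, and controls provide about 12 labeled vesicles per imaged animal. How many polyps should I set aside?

The controls are easy: 480 divided by 12 is 40 polyps. I'm tempted to divide again by six and set aside seven for treatment. But gadolinium can markedly increase cups in intact Hydra without detectably increasing pHrodo-labeled vesicles. At the control yield, seven polyps would give me only 84.

I can't say why the counts diverge. The cups might stall or abort, or their vesicles might be too new or too poorly acidified to show. Either way, I can only measure the diameter of a vesicle I can see.

First, I'll pencil in 40 polyps per group. Twelve vesicles each is just my starting estimate for treated animals, so I'll keep spares in case the drug lowers it. The baseline must come from intact animals, since threaded body columns already have frequent cups and respond differently.

Second, I'll run a pilot with 20 minutes in about 5 µg/ml pHrodo Red dextran (10,000 MW), with and without 50 µM GdCl3. I'll wash in Hydra medium, anesthetize in 2% urethane and image straight away. Because urethane is cytotoxic, I'll stagger the animals so that none sits waiting.

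Third, I'll count puncta over the same region in each animal and repeat on another day. That gives me usable yield, though it won't distinguish failed closure from failed detection.

Fourth, if our interpretation turns out to depend on that distinction, I'll let the drug act before pulsing both groups with pH-insensitive dextran, ideally with pHrodo in another color. I'll score cups, vesicles and total internalized signal after washing and after a short chase. If only the new dye or the chase shows a gain, I'll try a different tracer or timing first.

I'm requesting 80 polyps, plus pilot animals and spares. The treated share comes down only if my own vesicle counts rise repeatably.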